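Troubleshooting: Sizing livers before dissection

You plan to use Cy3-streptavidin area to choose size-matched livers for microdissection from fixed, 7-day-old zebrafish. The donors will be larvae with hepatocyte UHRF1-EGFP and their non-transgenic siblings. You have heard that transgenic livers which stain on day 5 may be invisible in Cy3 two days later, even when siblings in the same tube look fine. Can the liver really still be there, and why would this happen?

Yes. These livers can lose the stain by day 7 and remain visible by EGFP. Streptavidin binds biotin already present in the tissue, chiefly in liver and gut, so having a liver does not ensure having a signal. The likeliest reason for the fading is that excess UHRF1 undermines the specialised activities of hepatocytes, including their enrichment of biotin.

Selecting donors on Cy3 alone could pair livers of quite different sizes or reject every transgenic. Measure the transgenic left lobe in green and the sibling lobe in red. The two signals enclose much the same area in transgenics on day 5.

Before cutting, stain both genotypes together on days 5 and 7, count the dark livers, and compare each signal with the border seen by differential interference contrast. There is some chance that EGFP, too, leaves part of an older, altered liver unmarked.

Match donors using their respective labels where the borders agree, noting the label for each specimen. Where neither signal follows the border, match all donors by anatomical area.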